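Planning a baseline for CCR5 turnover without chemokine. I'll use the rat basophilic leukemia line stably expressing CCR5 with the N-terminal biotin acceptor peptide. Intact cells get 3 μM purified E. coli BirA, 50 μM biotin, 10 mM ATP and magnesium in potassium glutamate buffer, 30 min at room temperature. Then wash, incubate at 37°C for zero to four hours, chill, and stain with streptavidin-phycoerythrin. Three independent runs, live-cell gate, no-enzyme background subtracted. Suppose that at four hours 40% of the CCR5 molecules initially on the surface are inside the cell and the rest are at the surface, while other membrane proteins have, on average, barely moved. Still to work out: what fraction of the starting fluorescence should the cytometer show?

The simple expectation is 60%. BirA labels the receptors that are on the surface at the start, and streptavidin-phycoerythrin, added to chilled intact cells after the chase, reaches only those that are outside at that point. The internalized 40% are hidden, and newly delivered receptors that missed the labeling carry no biotin.

This would fail if BirA also labeled a substantial amount of other surface protein. Since those proteins barely move, they would add a steady signal and make turnover look slower, and the no-enzyme control would not remove it. If they supplied half the starting signal, for example, I would read 80%.

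Is that realistic here? Ordinary E. coli BirA holds its reactive biotinyl-AMP intermediate tightly and transfers biotin to a specific lysine in the acceptor peptide or a folded biotin-carrier domain. Indiscriminate labeling is a property of mutants such as the one used in BioID. The cell's own biotin-carrying carboxylases are in the cytosol and mitochondria, beyond the reach of both enzyme and stain in live cells. Thirty minutes with 3 μM enzyme should therefore label essentially only tagged CCR5. The biotin is attached by a stable amide bond, and background streptavidin binding is already subtracted.

The simple expectation holds. At four hours the cytometer should show **about 60% of the starting background-subtracted fluorescence**, with the 40% drop reflecting net internalization of the labeled CCR5.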